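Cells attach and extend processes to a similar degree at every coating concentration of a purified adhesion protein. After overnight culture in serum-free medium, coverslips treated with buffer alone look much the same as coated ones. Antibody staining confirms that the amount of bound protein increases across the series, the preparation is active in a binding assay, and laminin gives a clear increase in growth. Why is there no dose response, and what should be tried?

Most likely the underlying surface already supports attachment and outgrowth, hiding any contribution from your protein. The buffer control is the clue: even without serum or polylysine, cells can grow on glass overnight, apparently on proteins they shed. This may not hold in every culture, so check by removing the background.

Omit any polylysine, coat at roughly 1 to 50 µg/mL, then block everything with 10 mg/mL heat-denatured BSA for an hour. Wash cells free of serum, plate sparsely, and score attachment after 30 to 60 minutes and a gentle, standardised wash. Measure process length separately at about 4 to 6 hours and overnight. Run BSA alone and laminin alongside. You want almost no cells on BSA, even overnight, and good growth on laminin before interpreting the series.

If BSA fails, or you need defined densities, use gold nanodot arrays with protein-repelling PEG between the dots. Tether the protein by a membrane-proximal His tag through nickel-loaded thiol-NTA, so it faces the cells. Set the dose by spacing, roughly 30 to 140 nm, and confirm that PEG alone stays cell-free.

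If an adsorbed series remains flat, the next possibility is that adsorption hides or unfolds the active site, since staining shows presence and your binding assay may not test the adsorbed form. Repeat that assay on coated coverslips. If binding is lost, capture the protein through a tag, such as Fc on protein A, or try a thin nitrocellulose film.

Finally, these cells may lack the receptor, or the protein may bind without promoting growth. Laminin's effect doesn't settle this, since background can hide a weaker promoter. Check receptor expression and test a known responsive cell type. If only that responds on a nonadhesive background, your negative result is probably real.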